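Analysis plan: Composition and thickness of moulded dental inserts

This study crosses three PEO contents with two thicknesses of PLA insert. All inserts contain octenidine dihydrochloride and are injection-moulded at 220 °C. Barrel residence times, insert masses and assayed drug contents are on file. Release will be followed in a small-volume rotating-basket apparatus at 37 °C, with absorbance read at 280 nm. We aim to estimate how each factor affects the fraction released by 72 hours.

The primary comparison will use 2 wt% Tween 20. Moulding temperatures can leave octenidine active yet poorly soluble in water, which could push every group towards zero and erase even a severalfold difference between formulations.

Before testing, drug powder will be heated to match the moulding cycle, and its solubility will be measured in the Tween medium at 37 °C. A run will enter the primary analysis only if its volume is at least 3 × insert drug load / heated-drug solubility. The purchased salt's solubility will not be accepted for this criterion. Because prior evidence is limited, we will also check water solubility before and after heating.

Concentrations will come from medium-matched standards, with drug-free inserts as blanks. Cumulative release will include drug removed in earlier samples and will be divided by assayed content, then modelled against composition, thickness and their interaction.

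Water and culture medium will be secondary conditions. We will attribute low release to the polymer only when it persists in Tween and extraction recovers the remainder. Tween values will be reported as releasable drug, which probably exceeds delivery to tissue.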